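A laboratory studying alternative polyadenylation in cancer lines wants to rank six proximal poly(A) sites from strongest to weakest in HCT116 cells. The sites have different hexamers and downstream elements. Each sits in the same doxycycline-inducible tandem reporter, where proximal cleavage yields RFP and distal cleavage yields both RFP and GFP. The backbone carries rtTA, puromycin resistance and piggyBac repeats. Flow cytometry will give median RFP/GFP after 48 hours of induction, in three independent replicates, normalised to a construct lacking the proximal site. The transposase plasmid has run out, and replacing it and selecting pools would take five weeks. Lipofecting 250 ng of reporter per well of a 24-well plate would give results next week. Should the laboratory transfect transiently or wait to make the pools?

Your ratio reports how much red protein a cell accumulates relative to green, so I would ask what, apart from proximal cleavage, could shift it differently among the six constructs after lipofection.

Copy number varies enormously between transfected cells, but both colours come from the same transcription unit, so dose largely cancels. The same goes for rtTA supply and induction strength. Differences in fluorophore maturation and stability are shared by all constructs and are handled by your common time point and normalisation. Damaged plasmids or cryptic transcripts could give one colour without the other, but the backbone is the same throughout, so that background should mostly be shared too. An insert could alter transcript stability, but it would do so in integrated pools as well.

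The strongest argument for waiting is that very high expression might strain the cleavage machinery, and that plasmid chromatin and elongation differ from those at a chromosomal locus. Either could change absolute proximal usage. To spoil your experiment, though, they would have to reorder the sites. Hexamers and downstream elements are recognised on the RNA by the same HCT116 factors in either format, and each site competes against the same distal site. Nothing you describe points to a reversal, although close neighbours could swap. Pools would also report from scattered insertion sites, so five weeks would not buy you the native context.

Detection could hide real differences more readily. Untransfected cells would pull the median towards an autofluorescence ratio, and the strongest sites could all push GFP down to background and appear tied. Gating on RFP deals with the first problem without selecting against strong sites, since both isoforms make it, and the bright signal from transient expression helps with the second.

I would transfect transiently next week, and I am confident that this will give a sound ranking wherever the sites differ by more than the replicate scatter. When you analyse it, use a matched RFP-positive window in which GFP is above the untransfected background, and confirm from the same files that the order holds in its dimmer and brighter halves.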